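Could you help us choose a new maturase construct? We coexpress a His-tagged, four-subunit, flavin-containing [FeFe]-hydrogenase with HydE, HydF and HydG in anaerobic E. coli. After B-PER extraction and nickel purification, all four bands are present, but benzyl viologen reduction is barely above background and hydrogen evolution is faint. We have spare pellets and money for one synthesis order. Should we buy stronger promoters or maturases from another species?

Hold the order until you have extracted a spare pellet by sonication. Detergent lysis can leave a multisubunit hydrogenase nearly inactive even though it purifies, so your data cannot yet tell you whether maturation failed.

Use nitrogen-saturated buffers, and flush the cells and extract with argon. This can suffice without a glovebox. Per litre of culture, resuspend in 10 mL of 50 mM Tris-HCl (pH 7.5), 150 mM NaCl, 25 mM imidazole, 1 mM DTT and 2 mM FMN, plus lysozyme and DNase I. Pulse at about 20% amplitude, 5 seconds on and 5 off, below 10 °C, until protein release levels off. Clarify cold in sealed tubes, purify promptly and measure activity per milligram in extract and eluate.

Keep both additives, because this advice comes from a single enzyme and the cause of the loss is unresolved. If activity returns, you may need no new construct. Also try buffers with and without fresh dithionite, resin permitting, since some hydrogenases reportedly decay faster without it. Turn to maturation if activity still stays low.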